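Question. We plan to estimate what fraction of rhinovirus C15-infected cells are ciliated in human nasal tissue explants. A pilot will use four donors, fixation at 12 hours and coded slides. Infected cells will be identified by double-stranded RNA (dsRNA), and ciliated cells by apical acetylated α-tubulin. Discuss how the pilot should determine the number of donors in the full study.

Model answer. Observer bias is the obvious concern, but coding the slides addresses it. More troubling is that cells are classified by a structure that the treatment could damage. When injury removes an identifying signal, the worst affected cells drop out of their category. After heavy viral gene delivery, for example, some of the brightest sensory neurons lose the stain used to recognise neurons, possibly because overexpression disrupts protein synthesis, and so go uncounted.

Here, infected cells without tufts would be called non-ciliated. The ciliated fraction would be too low, and variation between donors could partly reflect damage, making it a poor basis for a sample size.

In airway cultures, ciliated cells can lose apical tubulin within 12 hours of rhinovirus C infection while keeping the ciliated-lineage transcription factor FOXJ1. Laboratories report mixed results, and in explants this is only a suspicion, so the pilot must test it. Add FOXJ1 and a nuclear stain, assign identity by FOXJ1, and record tufts separately. An excess of untufted FOXJ1-positive cells among infected cells, relative to neighbours and mock explants, would favour damage over immaturity. Confirm that tufted infected cells retain FOXJ1, then calculate donor numbers from the variation in the FOXJ1-based fraction.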